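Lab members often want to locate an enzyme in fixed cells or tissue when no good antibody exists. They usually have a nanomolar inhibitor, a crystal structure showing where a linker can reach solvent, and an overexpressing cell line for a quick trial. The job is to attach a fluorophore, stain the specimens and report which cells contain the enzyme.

A rushed experiment can report an enzyme as absent when the probe has simply stopped binding. Alexa647, picked for low autofluorescence, can yield a conjugate that lights up live overexpressing cells but leaves fixed specimens blank.

1. Select the fluorophore for binding, starting with Alexa488. A dye rivals the inhibitor in size and can shift potency a hundredfold despite an exposed linker.

2. Assay the conjugate against its parent, with probe-only wells to reveal optical interference. Support for sulfonated rhodamines comes from limited BACE1 work, so your inhibitor may differ.

3. Verify binding independently, for example by fluorescence correlation spectroscopy, because fluorescent activity readouts can mislead.

4. Calculate occupancy as c/(c + Kd), using free probe concentration c. When Kd exceeds c, most sites are empty even before washing.

5. Test the actual fixed preparation beside an unfixed one, since fixation can abolish staining. If it does, label first.

6. Include a knockout and a sample preblocked with about 2 µM unlabeled inhibitor, because specific signal must disappear in both.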